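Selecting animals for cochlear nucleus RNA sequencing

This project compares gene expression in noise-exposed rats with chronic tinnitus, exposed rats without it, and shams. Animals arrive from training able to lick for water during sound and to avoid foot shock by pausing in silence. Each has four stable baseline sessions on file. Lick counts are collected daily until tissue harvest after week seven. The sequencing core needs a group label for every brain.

1. Continue each animal's training shock schedule and current until testing ends, including in shams. Switching shock off seems to protect the phenotype, but it weakens suppression in normal rats too. Unaffected brains then enter the tinnitus group and dilute expression differences.
2. Hold to the training limits, since tinnitus-like licking can persist under them. Give one second at the minimum effective current, on at most half of silent licks, after a two-second grace period. Allow at most two shocks per preceding band and ten per session.
3. Compute licks per silent trial by band. Drop lick-free runs beginning on a sound trial, because idleness resembles suppression.
4. Label a rat positive if any band consistently exceeds its highest baseline value during weeks five through seven. Earlier elevation is often temporary.
5. Release labels only if shams stayed within baseline and sound licking held steady. Compare hearing thresholds between positives and negatives, since hearing loss also alters expression.
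6. Record the phenotype as "tinnitus-like," because the percept is unverified and some negatives may have relearned.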